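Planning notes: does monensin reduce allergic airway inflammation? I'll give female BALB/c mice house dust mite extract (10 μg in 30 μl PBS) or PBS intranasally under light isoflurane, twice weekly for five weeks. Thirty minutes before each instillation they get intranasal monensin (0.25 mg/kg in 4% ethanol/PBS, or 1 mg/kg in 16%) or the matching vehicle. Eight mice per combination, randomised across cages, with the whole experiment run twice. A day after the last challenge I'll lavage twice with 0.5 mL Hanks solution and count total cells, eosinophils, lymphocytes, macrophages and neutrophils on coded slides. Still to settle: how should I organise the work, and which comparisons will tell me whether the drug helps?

The drug helps if mite-challenged mice given monensin have fewer eosinophils than those given the matching vehicle. Ethanol, especially at 16%, could itself irritate the airways and add neutrophils. However, each dose has a control receiving identical ethanol, so that contribution is shared, and the PBS groups will show the background. To mislead me, it would have to swamp the mite response, which is unlikely given the strong eosinophilia expected. I'll balance all eight groups across dosing order and lavage sessions, record recovered volumes and analyse absolute counts, with experiment as a block. The vehicle-matched comparison holds, and a fall in eosinophils without extra neutrophils will indicate benefit.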